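An electrophysiologist would naturally assume that published ion permeabilities are good enough for calculating a dye's calibration voltages. But overstate the sodium and chloride terms, and the calculated range contracts. The fitted dye sensitivity rises to compensate.

Someone modelling microbial oxygen isotopes trusts the equations for exchange with water. Yet the fitted constants can wander as the label gets stronger, probably because some exchange is missing. Both researchers get handsome fits with displaced errors.

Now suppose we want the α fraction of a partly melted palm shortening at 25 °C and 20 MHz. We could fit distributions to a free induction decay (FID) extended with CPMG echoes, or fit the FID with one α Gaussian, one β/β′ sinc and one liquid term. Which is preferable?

The second fixes something uncertain, inviting the same compensation. Its sinc is our exchange model, and α our wandering constant. In cocoa butter, such fits can label a quarter of the signal α when there is none, probably by misassigning β/β′. For palm, we can only suspect that we'd overstate unstable crystals.

So take the first, which agrees much better with diffraction in cocoa butter. Fit 100 µs of FID and the echoes with non-negative amplitudes: α within 11–13 µs, β/β′ as sincs plus 17–45 µs exponentials, semisolid from 50 µs to 2 ms, and liquid beyond. Those windows are borrowed too, so test shortening that diffraction shows to be α-free. It should return little α.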